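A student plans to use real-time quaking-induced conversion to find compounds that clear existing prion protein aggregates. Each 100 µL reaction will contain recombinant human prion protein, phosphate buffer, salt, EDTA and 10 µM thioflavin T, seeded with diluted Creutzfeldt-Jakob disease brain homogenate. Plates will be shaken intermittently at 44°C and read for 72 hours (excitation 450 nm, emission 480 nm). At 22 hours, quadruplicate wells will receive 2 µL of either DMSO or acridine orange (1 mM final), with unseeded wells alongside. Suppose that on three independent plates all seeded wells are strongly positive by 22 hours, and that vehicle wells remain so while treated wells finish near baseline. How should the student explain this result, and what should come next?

Let's put the amounts side by side. We have 1 mM acridine orange, 10 µM thioflavin T and, typically, a few micromolar protein. That is a hundredfold excess of another flat, cationic dye, which could displace the reporter from fibrils.

Now we follow the light. Acridine orange absorbs strongly at both 450 and 480 nm. Taking a rough extinction coefficient of 20,000 per molar per centimetre and a 0.3 cm depth, we get an absorbance around 6. An absorbance of just 1 blocks 90% of transmitted light, so even reading from below, we expect most of the signal to vanish with every fibril intact. Vehicle and unseeded wells cannot expose this, and three plates simply repeat it.

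Timing helps us distinguish the explanations: optical masking happens on mixing, whereas dismantling prion fibrils would probably take hours.

We should therefore report loss of fluorescence, most likely from absorption and dye competition, with no evidence yet of clearance. Next, we add acridine orange to finished fibrils and read immediately, expecting a collapse. Then, under prion containment, we compare treated and vehicle endpoints by immunoblotting for pelletable and protease-resistant protein, and titrate their seeding activity after removing the dye, with a carryover control.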